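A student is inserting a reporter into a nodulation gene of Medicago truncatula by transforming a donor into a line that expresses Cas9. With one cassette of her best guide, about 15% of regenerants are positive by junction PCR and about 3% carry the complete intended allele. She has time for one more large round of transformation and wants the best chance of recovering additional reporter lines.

Question 1. Most people would first add more guide cassettes. Why might that disappoint her?

Her guide already gives efficient knock-in. Further cassettes, identical or different, may bring no additional cutting and can make precise events several times less frequent. Saturation and interference with repair are possible but unproven explanations. Adding cassettes makes more sense when single guides target poorly.

Question 2. Would an unchanged junction-positive rate show that a larger construct was harmless?

It would not, because imperfect insertions can also have a correct junction and so conceal the decline. She must amplify from outside both homology arms and count only correct full-length alleles.

Question 3. What should she do, and how sure can she be?

She should keep one cassette and screen at least 3/0.03, or 100, independent regenerants for a 95% chance of one or more events. The rule has narrow support in Arabidopsis, and laboratories' results conflict. To check it in Medicago, she can transform both designs in parallel and compare precise counts with Fisher's exact test.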